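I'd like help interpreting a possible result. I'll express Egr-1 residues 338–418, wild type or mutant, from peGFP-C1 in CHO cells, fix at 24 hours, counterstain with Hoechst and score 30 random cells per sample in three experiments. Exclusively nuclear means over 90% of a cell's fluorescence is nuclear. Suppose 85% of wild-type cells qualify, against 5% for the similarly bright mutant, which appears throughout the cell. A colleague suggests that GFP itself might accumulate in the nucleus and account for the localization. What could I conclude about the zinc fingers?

Picture one fusion molecule just after it is made in the cytoplasm. It carries about 27 kDa of GFP and roughly 10 kDa of zinc fingers, so it is small enough to diffuse through nuclear pores. Over the hours before fixation it has many chances to enter and leave. Unless something imports it or holds it inside, it will spread through both compartments.

Could GFP supply that pull? Free GFP does enter nuclei and can make them look bright, partly because the cell is thickest there. But the nucleus occupies well under half the cell's volume, so holding over 90% of the signal requires roughly tenfold enrichment or more, far beyond what GFP achieves. Your mutant also carries the same tag at similar brightness, yet spreads throughout the cell. The tag cannot explain 85% against 5%.

The molecule next experiences a wash and fixation. Could it move, or be lost from the cytoplasm, before you see it? With prompt formaldehyde fixation before permeabilization, it is crosslinked close to where it was. The mutant's retained cytoplasmic signal also argues against extraction on the scale needed to fake nuclear localization.

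You could conclude that residues 338–418, the zinc finger region, are sufficient to concentrate GFP in the nucleus of CHO cells, and that this depends on something your mutation disrupts. That could be import receptor recognition, retention by DNA binding, or the folding that supports both, since a fusion this small can enter unaided. A GFP-only well would illustrate the point for your colleague, and I would expect it to resemble the mutant.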